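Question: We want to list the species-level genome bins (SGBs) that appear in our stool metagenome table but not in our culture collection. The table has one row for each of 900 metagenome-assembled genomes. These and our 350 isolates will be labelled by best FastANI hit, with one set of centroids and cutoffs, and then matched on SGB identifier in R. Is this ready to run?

Best answer: Whenever two tables meet on a label, ask how each got it. Methods that read different evidence can file one organism under two names, and the match then fails silently.

Your plan resembles a case where that happens. MetaPhlAn recognises marker genes, and can report a whole bin of isolates under an SGB other than their nearest by whole-genome similarity. A species already in the freezer then looks uncultured.

That takes two labelling methods, however, and you have one. Your metagenome rows are themselves genomes, judged against the same centroids by the same rule as your isolates. No marker-based label enters the comparison, so there is nothing to reconcile. Run FastANI on both sets, match on the identifier, and report the bins that you assembled but haven't cultured.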